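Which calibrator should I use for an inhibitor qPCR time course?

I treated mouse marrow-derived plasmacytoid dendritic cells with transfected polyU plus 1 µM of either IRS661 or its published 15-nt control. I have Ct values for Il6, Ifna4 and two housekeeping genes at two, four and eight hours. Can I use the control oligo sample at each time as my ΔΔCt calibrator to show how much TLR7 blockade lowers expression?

Those fold changes could overstate Il6 inhibition. Your control can drive IL-6 and IFN-α production unaided and heighten the IL-6 response to polyU, yet appear neutral on agonist-driven IFN-α. This rests on limited cytokine evidence, so check your transcripts directly.

Repeat with a scramble sharing IRS661's length, bases, backbone and concentration. Include vehicle, scramble and antagonist under medium-only, transfection-reagent-only and polyU conditions, measuring both genes at every time. Calibrate against the scramble only if it leaves resting expression unchanged and neither increases nor dampens polyU induction relative to vehicle.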